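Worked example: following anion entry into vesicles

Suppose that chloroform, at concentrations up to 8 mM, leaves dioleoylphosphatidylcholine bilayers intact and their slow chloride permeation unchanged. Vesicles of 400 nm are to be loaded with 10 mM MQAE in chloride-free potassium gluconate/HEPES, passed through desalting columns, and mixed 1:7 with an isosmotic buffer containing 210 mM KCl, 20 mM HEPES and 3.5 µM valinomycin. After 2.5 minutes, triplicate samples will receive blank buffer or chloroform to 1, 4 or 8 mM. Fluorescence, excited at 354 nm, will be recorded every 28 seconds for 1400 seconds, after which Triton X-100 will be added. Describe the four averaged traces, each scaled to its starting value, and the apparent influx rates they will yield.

I first want the size of the chloride signal. Mixing gives about 184 mM chloride outside, while MQAE is half quenched by roughly 5 to 20 mM, depending on its surroundings. For a 200 nm radius and a rough permeability of 10^-10 cm/s, the equilibration constant, 3P/r, is 1.5 × 10^-5 per second. About 4 mM would enter over 1400 seconds, dimming the dye by roughly 15 to 45%. Valinomycin supplies potassium counterions, and the external chloride is barely depleted.

Could the signal bottom out before the additions? That would take tens of millimolar chloride entering within 150 seconds, requiring a permeability about a hundred times my estimate. Slow permeation should leave ample range, although the fluorescence will curve because quenching is nonlinear.

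Could chloroform dim the dye directly? It reaches the vesicle interior quickly, and with a dye lifetime around 20 ns, 8 mM of an efficient collisional quencher would matter. But excited MQAE is an electron acceptor, quenched by donors such as halide ions. Chloroform is a very poor donor, its chlorine is covalently bound, and it does not absorb appreciably at 354 nm. Even a 5% loss would need a quenching constant near 6 per molar, and I see no efficient route to that. The dose is also well below its roughly 65 mM solubility, so persistent scattering droplets are unlikely.

I therefore expect four essentially superimposed traces, starting at 1 and declining gradually. Any small dilution step at 2.5 minutes should be shared with the volume-matched blank, with no dose-dependent drop or change in slope. Triton will expose all the dye to external chloride and bring every trace abruptly to the same low floor. The apparent influx rates should be indistinguishable at 0, 1, 4 and 8 mM chloroform, at a few micromolar per second on my assumed permeability.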